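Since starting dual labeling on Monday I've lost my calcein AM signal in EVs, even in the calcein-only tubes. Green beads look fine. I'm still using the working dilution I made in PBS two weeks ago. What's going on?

Your working dilution has most likely hydrolyzed. Calcein AM breaks down in water, and the products can no longer cross the EV membrane, so it should be diluted just before use. The failed calcein-only tubes argue against the second label, and the beads show that the green channel works.

Take a fresh vial, or a stock kept dry and frozen at about 1 mM in anhydrous DMSO. Use the conditions that worked before, or start at 10 µM for 20 to 30 minutes at 37 °C in the dark. Compare old and fresh dye on the same EVs, ideally a prep that has stained well, and include dye in buffer alone. If fresh dye restores the signal, you have your answer. The old solution may also glow green under blue light, since intact calcein AM is essentially nonfluorescent.

If both fail, try an unopened vial, because DMSO stocks absorb moisture. Then try freshly prepared EVs, since freezing and thawing can cost them the esterase activity and intact membranes that calcein needs. Check also that no buffer introduced on Monday contains Tween or saponin, which can let the dye leak out. CFSE is a reasonable fallback for leaky vesicles because it binds covalently, though it still needs esterases.

Store the new stock in single-use aliquots at -20 °C with desiccant, and warm each before opening.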